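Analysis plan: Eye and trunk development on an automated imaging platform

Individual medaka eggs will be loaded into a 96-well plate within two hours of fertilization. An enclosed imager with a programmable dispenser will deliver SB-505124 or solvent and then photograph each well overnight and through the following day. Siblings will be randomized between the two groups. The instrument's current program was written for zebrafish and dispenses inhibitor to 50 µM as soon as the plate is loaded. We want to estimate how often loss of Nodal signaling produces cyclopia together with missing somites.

The dispenser will be paused until an operator confirms that the embryos are blastulae. Delivery at loading would expose them during cleavage. Zebrafish tolerate that timing, but medaka treated before the blastula stage have been reported to disintegrate, which would leave no eyes or somites to assess.

1. We will separate eggs with forceps, keep their chorions on, and load them in drug-free medium containing 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4 at 28 °C.

2. Around 6–8 hours after fertilization, the operator will release wells showing stages 10–11 for dosing. Younger embryos will be skipped. Delivery must precede gastrulation, by which time Nodal will already have acted.

3. The target will be reset to 7.5 µM, which is effective despite the tough chorion. Stock volume is final volume multiplied by final concentration and divided by stock concentration. Each well will thus receive 20 µL of a 75 µM working solution into 180 µL, with no washout. Controls will receive matching solvent.

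4. Images will be acquired at five-minute intervals from about 8 to 45 hours after fertilization. Defects will be scored from late segmentation, since yolk, oil droplets and filaments obscure them earlier.

5. Intact embryos will be assessed for the expected somite loss, severe central nervous system defects and frequent cyclopia. We will report the fraction showing both eye and somite defects. Disintegrated embryos will form their own category and will not count as strong phenotypes.

6. If treated embryos break up while controls survive, we will first inspect their stage at delivery. If they survive with mild defects, we will adjust concentration and retain the blastula start.

Support for these conditions is limited to one strain in one laboratory. A preliminary plate will therefore cross several starting stages with several doses to check survival and phenotype in our fish.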